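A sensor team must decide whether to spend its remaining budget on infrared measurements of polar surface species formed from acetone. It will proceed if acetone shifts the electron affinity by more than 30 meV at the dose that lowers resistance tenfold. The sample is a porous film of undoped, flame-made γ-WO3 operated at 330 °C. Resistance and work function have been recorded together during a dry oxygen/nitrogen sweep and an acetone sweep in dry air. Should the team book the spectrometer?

**1. Can the oxygen sweep supply the band bending correction?**

It qualifies only if resistance R and work function φ both increase reversibly with oxygen and ln R varies linearly with φ. Limited evidence indicates that this material can respond non-monotonically, possibly through dipoles from molecular oxygen. A sweep that fails should remain unfitted.

**2. What can the team use if it fails?**

The acetone sweep holds oxygen constant and can remain log-linear, making its slope the better description of transduction. Fit ln(R/R_air) = Δφ/(mkT), taking kT as 52 meV. An m of roughly one agrees with depletion control, although proportional dipole shifts would be absorbed into it.

**3. Is the spending threshold met?**

Evaluate Δχ = Δφ − m_ref·kT·ln(R/R_air) across plausible reference slopes, assuming an unchanged bulk. Underestimating m_ref by just 0.25 creates a false 30 meV decrease at this dose, equal to the entire threshold. Inserting acetone's own m gives about zero by construction. If the range straddles the threshold, these data cannot settle the booking.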